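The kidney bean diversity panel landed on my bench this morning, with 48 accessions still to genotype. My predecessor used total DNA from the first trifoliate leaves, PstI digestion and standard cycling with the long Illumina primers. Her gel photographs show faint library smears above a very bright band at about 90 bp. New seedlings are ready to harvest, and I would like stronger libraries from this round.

That band looks like dimer, but in bean it most likely depends on mitochondrial DNA, so extra cleanup would leave the cause untouched. I will suspend ground leaf in buffer with 0.5% Triton X-100 to release organelle DNA, spin for 10 minutes at 200 g and extract the nuclear pellet. Then I will cycle between 95°C and 72°C, using primers that bind at 72°C, to discourage partial annealing. That mechanism is only inferred, so I will include a water control and check that the band weakens before any size selection.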